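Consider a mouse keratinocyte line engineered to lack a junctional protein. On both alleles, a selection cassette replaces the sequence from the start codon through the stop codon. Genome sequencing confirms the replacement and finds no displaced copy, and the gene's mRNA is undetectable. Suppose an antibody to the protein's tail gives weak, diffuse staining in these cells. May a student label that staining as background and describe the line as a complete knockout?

The replacement extends through the stop codon, and that decides the matter. Weak staining is ambiguous when an edit only removes the start codon or shifts the frame just beyond it. If the mRNA survives, such mouse mutants can make a little protein, as happens with Ki-67, and they cannot serve as blanks.

Here the entire coding region is verifiably absent and there is no transcript, so the cells cannot make the tail that the antibody recognises. The student should label the staining as background and report a complete knockout.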